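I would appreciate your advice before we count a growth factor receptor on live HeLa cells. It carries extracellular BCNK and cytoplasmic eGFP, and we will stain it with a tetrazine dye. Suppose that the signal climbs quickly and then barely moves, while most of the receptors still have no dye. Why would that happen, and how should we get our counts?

That pattern does occur at one IL-4 receptor site with tetrazine-Alexa568 on HEK293T cells. A 1-2 minute burst is followed by a much slower rise, and about a fifth is labeled by five minutes. The reason is unknown. Charged dye might cross the sugar coat slowly, or leftover free BCNK might use it up, but neither idea has been tested.

Reports from different labs conflict, so see whether your HeLa cells do it. Label chilled cells on ice with 1.6 µM dye for 2, 5 and 30 minutes, alongside BCNK-free controls. Higher doses give diminishing returns and can damage cells.

Determine eGFP and dye brightness by fluorescence correlation spectroscopy at your imaging settings, first treating 100 nM dye with 500-fold excess BCNK for 30 minutes. For 15-40 cells, divide membrane count rates by brightness, then compute 0.8 × dye number ÷ eGFP number. Verify that a saturating, fully labeled 1:1 ligand reads 100% on receptor without BCNK.

A low fraction shows a shortfall but not its cause. If you find one, standardize the staining and divide your counts by that fraction.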